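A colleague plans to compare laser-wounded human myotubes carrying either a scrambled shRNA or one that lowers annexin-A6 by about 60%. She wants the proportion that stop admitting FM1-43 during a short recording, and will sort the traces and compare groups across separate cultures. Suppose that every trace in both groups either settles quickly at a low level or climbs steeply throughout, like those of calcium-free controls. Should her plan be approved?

Approve the plan and let her use the dye recordings as proposed. Such recordings fall short when many traces creep upward or plateau very high. With partial annexin-A6 knockdown, that can affect about half the traces while most wounded cells go on to detach, and scoring attachment at one hour is then a useful addition. That pattern is known from one immortalized line with one shRNA, and it is not the same in every lab, so each lab has to look at its own cells. Her traces fall into two distinct shapes, leaving no uncertain group in which an effect on dye entry could hide.

She can follow the ordinary procedure.

1. She should confirm that both cultures fuse well. If knockdown impairs fusion, transducing about 8 hours into differentiation works.

2. She should measure annexin-A6 in the myotubes by immunofluorescence, because a lysate also contains cells that never fused.

3. She should wound both groups identically in calcium, at a dose most controls survive. On a two-photon system, one scan of 1 square micrometer for 1.3 seconds, at 820 nm and 110 mW in 2 mM calcium, works.

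4. She should set boundaries from her controls with and without calcium and apply them to both groups. Low plateaus are repaired, and large sustained rises are unrepaired. Stating that none were undetermined will show readers why the count can be trusted.

5. She should divide repaired cells by all wounded cells in each culture and compare the groups across independent experiments.

6. Before attributing any difference to annexin-A6, she should confirm it with a rescue or a second shRNA, as for any knockdown.

Her question concerns dye entry during the recording, and every cell gives a clear answer to it. She should go ahead without an attachment assay and report the two proportions.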